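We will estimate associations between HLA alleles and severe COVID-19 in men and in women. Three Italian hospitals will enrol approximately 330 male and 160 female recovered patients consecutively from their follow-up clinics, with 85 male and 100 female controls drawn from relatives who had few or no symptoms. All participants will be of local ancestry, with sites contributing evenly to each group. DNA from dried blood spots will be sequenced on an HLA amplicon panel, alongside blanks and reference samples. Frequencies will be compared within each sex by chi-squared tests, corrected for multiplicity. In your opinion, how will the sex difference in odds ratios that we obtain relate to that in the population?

Suppose we get the sex difference wrong despite perfect blanks and reference samples. Those check the typing, so we work backwards to who was enrolled.

Could our men and women have different HLA backgrounds? HLA is autosomal, ancestry is shared, sites contribute evenly and enrolment is consecutive. To fake a twofold difference, selection would have to shift carrier frequency from, say, 20% to 33% in one sex alone. Nothing here suggests that, and enrolling more men affects only precision.

Next, our controls are relatives, so they share the patients' alleles. Take an allele carried by 20% of people, with true odds ratios of 2 in men and 1 in women. About 33% of male patients carry it, and first-degree relatives of our mixed patient pool would be at roughly 24–25%, whichever their sex. We would obtain odds ratios near 1.5 and 0.77. Both are shifted, but their ratio is still 2. This cancellation would weaken if controls were systematically paired with patients by sex, but no such matching is planned.

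We also see only survivors. If, for illustration, 25% of severely ill men and 18% of women die, an allele raising mortality by half distorts our ratio by only about 6%. A large distortion needs a strong, sex-specific effect on death, which is possible but unlikely for most alleles.

Against these biases we set sampling error. At 20% carriage, our four groups give a standard error of roughly 0.44 for the log ratio, so the 95% interval spans a factor of about 2.4 either way.

We should therefore expect the male-to-female ratio of odds ratios to be approximately centred on the population value, but imprecise, even though the separate odds ratios are shifted by using relatives. We should estimate it with an allele-by-sex interaction that accounts for families, because significance in just one sex does not establish a difference.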